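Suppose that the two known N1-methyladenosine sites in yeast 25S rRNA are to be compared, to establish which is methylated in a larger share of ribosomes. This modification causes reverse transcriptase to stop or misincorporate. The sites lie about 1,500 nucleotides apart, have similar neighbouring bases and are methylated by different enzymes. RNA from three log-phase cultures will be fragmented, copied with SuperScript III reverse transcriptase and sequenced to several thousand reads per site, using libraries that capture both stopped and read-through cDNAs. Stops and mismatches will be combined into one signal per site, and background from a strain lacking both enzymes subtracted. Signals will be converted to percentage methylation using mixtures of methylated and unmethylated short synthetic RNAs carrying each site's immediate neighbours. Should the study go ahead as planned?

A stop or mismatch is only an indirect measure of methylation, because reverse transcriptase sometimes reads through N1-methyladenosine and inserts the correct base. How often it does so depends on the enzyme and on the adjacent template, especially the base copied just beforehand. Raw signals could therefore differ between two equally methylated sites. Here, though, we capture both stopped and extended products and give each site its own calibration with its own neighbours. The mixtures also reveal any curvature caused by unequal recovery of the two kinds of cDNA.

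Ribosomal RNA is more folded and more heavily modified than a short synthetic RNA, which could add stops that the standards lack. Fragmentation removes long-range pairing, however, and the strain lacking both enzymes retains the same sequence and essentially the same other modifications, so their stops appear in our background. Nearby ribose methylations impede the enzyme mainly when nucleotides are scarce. But could those surroundings change what the enzyme does at the methylated base itself? The double mutant has no methyl group there, and the short standards lack the local folds that survive fragmentation, so neither control tells us. For illustration, two sites that are both 80% methylated, but detected 90% and 45% of the time, would give signals of 72% and 36%. Similar standard curves would preserve that false gap in every culture, at any depth.

Reasoning shows only that this is possible. It took experimental measurement to find that equally methylated native sites with similar neighbours can give very different signals. The evidence is thin, and folding is only the suspected cause, but we cannot assume that our calibration transfers.

The study should not go ahead as planned, because it cannot securely rank the sites. We should isolate a fragment spanning each site and measure its methylation by nucleoside LC-MS with an isotope-labelled standard, checking that the two values sum to the whole 25S total. Differences within roughly 10% should remain unresolved.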